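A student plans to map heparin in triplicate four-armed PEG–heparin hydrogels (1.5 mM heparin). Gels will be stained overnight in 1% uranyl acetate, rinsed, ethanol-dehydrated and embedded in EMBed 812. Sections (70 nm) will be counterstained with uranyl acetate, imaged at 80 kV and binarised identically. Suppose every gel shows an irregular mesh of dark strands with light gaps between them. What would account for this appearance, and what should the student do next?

Uranyl ions bind strongly to sulfate and carboxylate groups, and uranium scatters electrons far more than the light elements in a polymer. Heparin is densely covered in these groups, whereas PEG is uncharged and takes up little stain. During embedding, epoxy fills the space previously occupied by water.

The dark strands are therefore stained, heparin-rich material, and the light gaps are heparin-poor regions containing resin and any unstained PEG.

Could the resin itself produce the pattern, given that the sections are counterstained? It would need to bind uranium strongly and in connected strands. Cured EMBed 812 is essentially featureless at this scale and has little affinity for uranyl ions, so it contributes a pale, even background. Stain precipitate forms scattered specks or needles, and sectioning marks form parallel lines. Neither would give an irregular mesh in every gel.

The student should go ahead with the identical binarisation, measure the dark area fraction, strand widths and gap sizes in several fields per gel, and report the mean and spread using the three gels as replicates. These measurements describe heparin distribution in the dehydrated, embedded gel, since ethanol shrinks the network and can draw chains together. At 1.5 mM, evenly dispersed heparin molecules would be roughly 10 nm apart, and each image projects through 70 nm, so the strands should be described as heparin-rich domains containing many chains.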